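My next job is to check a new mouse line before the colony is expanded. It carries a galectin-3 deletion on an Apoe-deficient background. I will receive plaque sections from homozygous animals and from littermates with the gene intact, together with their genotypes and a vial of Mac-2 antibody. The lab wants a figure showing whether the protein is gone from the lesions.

The deleted gene encodes the very protein this antibody recognises, since Mac-2 is another name for galectin-3. That makes the stain a direct test of what I am being asked.

I would need more if the figure were meant to compare macrophage content. Plenty of CD68-positive plaque cells lack Mac-2, especially in advanced lesions, and the proportion can move with genotype or treatment. For that question I would co-stain and give CD68 content and the Mac-2-positive fraction separately. Here I am inferring no cell number, so those missed cells do not affect my conclusion.

I will process both genotypes in one batch, include matched IgG controls, and keep the exposure fixed. I will make sure each section contains plaque and that the intact littermates stain clearly, since a failed run would also look blank. If the homozygous lesions show only background under those conditions, I will report that they have no detectable galectin-3. The single stain is enough, and I will run it as requested.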